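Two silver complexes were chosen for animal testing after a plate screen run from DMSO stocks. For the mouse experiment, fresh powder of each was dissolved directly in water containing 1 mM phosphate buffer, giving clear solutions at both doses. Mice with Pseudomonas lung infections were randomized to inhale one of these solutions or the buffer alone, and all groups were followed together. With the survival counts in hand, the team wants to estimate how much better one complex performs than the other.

Write the survival probability for compound c at dose d as

S(c,d) = B + T(c,d) + V + I(c,d).

Here B is survival with the aqueous vehicle, T is the drug's benefit in that vehicle, V is the effect of an added cosolvent alone, and I is the change that cosolvent makes to the drug's benefit.

A matching sham has survival B + V, so subtracting it leaves T + I. Sharing a solvent thus removes V but leaves I. With nebulized DMSO, limited evidence suggests that I can offset most of T at high doses. Isolating it would require giving a soluble compound in both vehicles, each with a sham, and subtracting one benefit from the other.

In this experiment, however, DMSO was confined to the plates. The inhaled solutions were made from powder in aqueous buffer, so V and I are both zero.

The ordinary calculation therefore holds: T(c,d) = S(c,d) − B. Estimate each benefit against the single buffer group, and compare the complexes at each dose using S(1,d) − S(2,d), with a confidence interval. No additional arms are needed.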